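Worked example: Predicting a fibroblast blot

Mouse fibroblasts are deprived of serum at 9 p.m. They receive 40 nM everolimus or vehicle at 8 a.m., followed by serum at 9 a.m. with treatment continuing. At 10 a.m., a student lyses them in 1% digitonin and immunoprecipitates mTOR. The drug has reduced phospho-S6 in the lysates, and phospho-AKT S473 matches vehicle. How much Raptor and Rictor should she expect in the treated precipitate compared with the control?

The customary answer, less Raptor but unchanged Rictor, wrongly assumes that selective signaling means selective complex recovery. She should expect both to fall. Precipitation measures associations that survive extraction, which everolimus can reduce without lowering phospho-AKT. Conversely, ATP-competitive inhibitors can lower phospho-AKT while barely affecting recovery.

She should divide each partner by precipitated mTOR, then by the same ratio for vehicle, across about four matched replicates. Lower Rictor indicates reduced recoverable association, without proving dissociation inside cells. Evidence for other cells and detergents is limited, so they need their own test.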